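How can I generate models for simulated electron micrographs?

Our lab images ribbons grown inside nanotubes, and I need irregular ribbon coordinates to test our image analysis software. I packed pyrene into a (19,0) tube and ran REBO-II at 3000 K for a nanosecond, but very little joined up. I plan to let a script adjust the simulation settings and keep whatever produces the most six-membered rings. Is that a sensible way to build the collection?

Ribbons appear in these simulations when molecules shed enough hydrogen to join while keeping enough to terminate their edges. If they shed too much, the sheet tends to roll into a cage or inner tube. Those are full of six-membered rings, so your script could reward the wrong object.

Give it three measurements on each minimized product: hexagon count, mean distance of guest atoms from their best-fit plane, and carbon-bound hydrogens per guest carbon. Seek a high count, with the other two near 0.7 Å and 0.3.

Let it vary only β in the attractive C–H term, B·exp(−βr). The stock value of 1.4344 Å⁻¹ keeps hydrogen stuck, while about 1.54 gives a suitable bond of 3.8 eV. Sample every 0.01 between 1.50 and 1.57, because a coarser grid can miss the ribbons entirely. Keep your temperature and duration, and allow freed hydrogen to rebind.

These numbers rest on limited experience with the slightly narrower (18,0) tube. Rescan in yours with several packings, and inspect the winners by eye. The trajectories will not establish how your real samples grew.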